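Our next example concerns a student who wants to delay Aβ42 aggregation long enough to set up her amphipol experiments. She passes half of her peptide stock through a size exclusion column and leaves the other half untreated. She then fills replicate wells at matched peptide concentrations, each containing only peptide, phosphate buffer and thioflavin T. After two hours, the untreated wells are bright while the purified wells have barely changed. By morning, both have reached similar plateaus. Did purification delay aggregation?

Yes, and she can read that from the curves. Recall when a dim well should worry us. Fluorescence depends on both the amount of fibril and the dye's access to it. When monomeric Aβ42 is incubated with non-ionic amphipol, plenty of fibrils can grow with little signal, possibly because the polymer covers them. With such an additive in the well, we would want electron micrographs before claiming inhibition.

Now look at what her wells contain. They hold peptide, buffer and dye, and the amphipol belongs to a later experiment. She has added nothing that could cover the fibrils in one set of wells, and the similar plateaus fit with the dye responding alike in both.

So we proceed as usual. Subtract the buffer and dye blank, find the time at which each trace gets halfway from baseline to plateau, and compare those times across replicates. A consistently longer half-time means that purification delayed fibril formation, probably by removing seeds. She needs no extra imaging to report that delay.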